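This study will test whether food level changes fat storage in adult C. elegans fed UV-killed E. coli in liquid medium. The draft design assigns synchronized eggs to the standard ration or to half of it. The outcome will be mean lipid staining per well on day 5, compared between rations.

The comparison requires adults in both arms. Informal laboratory experience, without a recorded titration, shows that halving heat-killed food in liquid can arrest larvae as dauers, whereas live food stretches far further. The margin for UV-killed food will be treated as unknown. Any larval restriction will therefore first require maturation in a pilot, with three wells of 25–50 eggs per ration scored on days 3–5. The primary analysis will use worms reared on a proven full ration, then washed and assigned to full or half food as confirmed adults.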